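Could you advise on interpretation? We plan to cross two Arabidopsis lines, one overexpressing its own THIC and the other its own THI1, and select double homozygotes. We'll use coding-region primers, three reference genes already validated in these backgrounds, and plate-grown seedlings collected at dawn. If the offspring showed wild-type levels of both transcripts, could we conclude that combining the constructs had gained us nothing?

Most people would question the normalisation, but your validated references take care of that.

I'm more concerned that each reading combines two things that can move independently, since opposing changes add up to very little. Neurons that fire at opposite phases of a stimulus cycle can score as unresponsive for this reason, however precise their timing. For you, rising transgenic RNA could be balanced by falling native RNA, and you would abandon a successful cross.

So no, you couldn't. Plants with both constructs can show normal totals while holding more than ten times the normal free thiamin. The inference is that both native genes are repressed, even though THI1 lacks THIC's riboswitch.

Keep the offspring. Measure each transgene through a transcribed region found only in its construct, with wild type as a blank. Then quantify free thiamin and its mono- and pyrophosphate individually in parents and offspring, sampled alongside the RNA. Those results will tell you what the cross gained.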